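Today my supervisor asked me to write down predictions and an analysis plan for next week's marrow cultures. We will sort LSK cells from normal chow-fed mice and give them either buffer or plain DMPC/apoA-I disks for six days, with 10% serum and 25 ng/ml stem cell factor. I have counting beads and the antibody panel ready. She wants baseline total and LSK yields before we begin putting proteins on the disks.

My first instinct is to predict fewer cells, because HDL removes cholesterol and is known to restrain progenitors. But that knowledge comes largely from mutant or fat-fed mice and cultures pushed with LDL. HDL may be undoing excess proliferation there, and my cells have no such push. In conditions like mine, empty disks can promote expansion. I will therefore predict that both total cells and absolute LSK numbers will exceed buffer.

Here is how I will test that.

1. I will divide each sort between buffer and disk wells at 1,000 cells per well, with any residual detergent matched.
2. I will run several disk doses for the whole six days, recording both lipid and apoA-I concentrations. Every well gets a half-medium change every 48 hours.
3. At harvest I will count viable cells with the beads, then multiply by the LSK fraction of viable cells. I will report both numbers, since the LSK percentage can stay flat or fall while the absolute number rises.
4. I will divide disk counts by buffer counts within each sort, repeat with independent sorts, and use paired comparisons.
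5. I will treat any signaling assay as a separate question. These disks can expand cells without a detectable rise in β-catenin, so a blank result at 24 hours would not make them inert.
6. Once we load proteins, I will keep both controls on every plate, with empty disks matched in composition, dose, and feeding. The protein gets credit only for loaded divided by empty. Dividing by buffer would hand it the carrier's share too.

I should tell her that my prediction rests on limited evidence with no known mechanism. If we drop serum or add cytokines, I will repeat the titration, because the direction could change. I will also describe any gain as LSK expansion, since only transplantation could show more functional stem cells.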